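A hasty reader of flow-chamber images would call a bacterial mutant only mildly bad at forming biofilm. Yet some of its stained clumps may merely have settled, undisturbed by the slow feed. A stronger flush clears them and shows how little was attached.

Similarly, a reporter applied to an epithelial sheet may light up stray cells resting on top. Flattened images score these as delivery into the sheet, whereas side views expose them. Both measurements credit a structure with whatever lies next to it.

**Exercise**

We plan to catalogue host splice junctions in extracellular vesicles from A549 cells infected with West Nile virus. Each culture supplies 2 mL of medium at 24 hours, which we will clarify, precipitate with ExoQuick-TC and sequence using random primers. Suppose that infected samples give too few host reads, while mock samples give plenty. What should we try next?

**Solution**

Membership here is judged solely by recovery in a pellet, and a bulk collection cannot distinguish its target from companions. The vesicles correspond to the biofilm or sheet, and virions to the loose cells. Viral genomes consume reads, and any host RNA in virions enters the catalogue falsely. Deeper sequencing would leave that second error untouched.

Neither rinsing nor a side view will sort this pellet, but these virions happen to tolerate heat less well than vesicles do. Clarify at 5,000 × g for an hour at 4°C. Add RNase A to 1 U/mL, without detergent, then hold at 56°C for an hour. Heat alone abolishes detectable infectivity but leaves traces of viral RNA. Remove denatured serum protein at 3,000 × g for 15 minutes, precipitate the supernatant and lyse the pellet in strong denaturant. Treat mocks identically. Pilot this first, looking for intact, RNA-containing vesicles and negative plaque and viral RT-PCR assays.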